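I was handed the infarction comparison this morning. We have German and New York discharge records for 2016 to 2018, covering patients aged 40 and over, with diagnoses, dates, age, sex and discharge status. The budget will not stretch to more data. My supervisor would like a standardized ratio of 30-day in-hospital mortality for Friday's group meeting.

Before dividing anything, I should ask where a woman who dies twenty minutes after arrival ends up. In Germany she is normally billed as an inpatient, so I have her record. In New York she may be an outpatient whom I never see. Germany would look worse simply for counting her. With roughly a quarter of hospital deaths falling on the arrival day, I cannot dismiss this.

I will confirm the billing rules and plot deaths by length of stay, looking for a shortfall on day zero in New York. Without emergency records I cannot restore anyone, but I can start both populations at a comparable point. I will drop all stays with matching admission and discharge dates on both sides, whatever the outcome. Mortality becomes (deaths − same-day deaths)/(cases − same-day stays). I should avoid the supplied stay length, which may round up to one.

Friday's slide will show conventional and restricted ratios, standardized by age and sex, with transfers retained in both. I will repeat them for ST-elevation infarction, since case mix differs, and explain that the restricted rates understate mortality and cannot settle whose care is better.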